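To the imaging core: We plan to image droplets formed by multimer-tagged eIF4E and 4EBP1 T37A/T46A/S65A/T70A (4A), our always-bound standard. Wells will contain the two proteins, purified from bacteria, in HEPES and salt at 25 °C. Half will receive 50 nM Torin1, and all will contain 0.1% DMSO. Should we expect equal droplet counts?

Reply: Solvent effects on condensation are the usual concern, but your DMSO is matched.

You are treating a partly mutated protein as unresponsive, and such proteins can still obey their regulator through whatever sites remain. In cells, 4A can gain puncta under Torin1, probably through additional phosphorylation sites, which spoils it as an always-on control or counter-screen. Labs differ on this, so cell users should check, and can replace all serines and threonines, or the RAIP docking motif, with alanines.

That response needs working mTORC1 for the drug to inhibit. Your wells contain neither kinase nor ATP, so Torin1 has no phosphorylation to change. Expect equal counts within ordinary scatter, and use 4A as planned.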